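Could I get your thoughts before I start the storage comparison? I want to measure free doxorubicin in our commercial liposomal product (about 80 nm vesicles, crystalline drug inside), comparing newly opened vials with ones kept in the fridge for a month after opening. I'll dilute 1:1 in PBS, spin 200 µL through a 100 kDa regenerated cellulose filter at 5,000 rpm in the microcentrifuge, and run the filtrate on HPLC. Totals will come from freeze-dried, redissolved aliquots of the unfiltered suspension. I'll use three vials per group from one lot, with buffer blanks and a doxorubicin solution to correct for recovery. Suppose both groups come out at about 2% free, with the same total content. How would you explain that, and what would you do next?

My first reading would be that the product is about 98% encapsulated and that a month in the fridge caused no measurable leakage or drug loss. That makes sense, because doxorubicin held as a crystalline precipitate escapes very slowly through a cold bilayer.

Could the spin itself be breaking vesicles and producing that 2%? In a microcentrifuge, 5,000 rpm is roughly 2,000 g, which across such a short liquid column gives a pressure on the order of one or two atmospheres. That is gentle for 80 nm liposomes, which are much larger than the pores and tolerate far harder centrifugation. The drug would also have to dissolve before passing through. Besides, 2% is an ordinary free fraction for this kind of product, and any small handling contribution would be shared by both groups, with storage leakage still showing on top of it. With recovery already corrected, I see no reason to distrust the comparison.

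So I'd take the result at face value. Next I'd calculate each vial's free fraction, allowing for the twofold dilution, and report the difference between groups with its confidence interval, alongside total content and the product specification. Your conclusion would be that this lot retains its drug and encapsulation for a month of refrigeration after opening, within the precision of the assay.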